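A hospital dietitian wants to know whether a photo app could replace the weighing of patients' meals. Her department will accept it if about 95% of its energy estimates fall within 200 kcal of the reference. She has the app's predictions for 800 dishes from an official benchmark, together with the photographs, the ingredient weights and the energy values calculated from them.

Most people would start by taking d, prediction minus reference, and comparing mean(d) ± 1.96 × SD(d) with the tolerance. Consider, though, how a reference arises. It is the sum of each recorded weight times that ingredient's energy density, so an overstated weight passes straight into d.

If k of n references are too high by a large amount E, mean absolute error gains about kE/n, while the standard deviation grows from s to about sqrt(s² + kE²/n). Suppose s were 80 kcal and two dishes were overstated by 6,000 kcal. The limits would spread from roughly ±160 to ±610 kcal, and an acceptable app would fail.

She should therefore audit the references before viewing predictions. This means screening totals for impossible values, comparing ingredients with ordinary portions, and verifying their sums. After consulting photographs of suspect dishes, she should repair only independently evidenced mistakes, recompute energy, keep real large servings and exclude irreparable records, logging everything.

Her report should give limits under both original and corrected labels, with the numbers altered or excluded. The corrected limits are the ones to compare with 200 kcal.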